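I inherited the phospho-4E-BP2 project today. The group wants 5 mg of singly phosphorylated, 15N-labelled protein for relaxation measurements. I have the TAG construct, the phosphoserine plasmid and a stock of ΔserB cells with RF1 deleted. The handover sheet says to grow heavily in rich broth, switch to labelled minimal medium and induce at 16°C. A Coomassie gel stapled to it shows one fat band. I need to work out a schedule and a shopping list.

If I rushed, I would report that fat band as phosphoprotein when up to nine tenths of it might be something else. These cells cannot terminate efficiently at TAG, so near-cognate reading turns failures into normal-length protein. Coomassie won't distinguish them, and adding phosphatase inhibitors won't repair a wrong residue.

The essential change is to abandon the medium switch in favour of sparse, warm growth in complete medium. I'll need Celtone complete, both plain and 15N, plus Phos-tag reagent. The Celtone will be the whole medium and will take care of serine too.

On day one I'll cotransform. On day two, about ten colonies go into 25 mL of buffered, high-glucose, non-inducing medium with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. They should reach OD600 3–8 overnight at 37°C.

On day three I'll make 1:100 dilutions in plain Celtone, with 100 mL in each 500 mL baffled flask, at 37°C and 200 rpm. The cells stay unconcentrated. Once they read 0.6–0.8, they get 1 mM IPTG and go to 25, 30 or 37°C. I'll take one harvest several hours in and another on day four.

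After purification comes the Phos-tag gel, with ordinary 4E-BP2 as my reference. My phosphorylated fraction is the upper band's signal divided by upper plus lower. That number decides, and yield comes after it. I expect to use 37°C unless solubility is poor, and to get perhaps 80–90%. I can't assume so, as little is known about how sites vary.

Only then do I order labelled medium. The volume is 5 mg divided by the product of purified yield per litre, that fraction and any cleanup recovery.

The real batch gets another Phos-tag gel and mass spectrometry. Minus 80 Da would suggest serine left by phosphate removal, while glutamine or another substitute would mean misreading. I'll reserve time for ion exchange in case unmodified peaks overlap mine.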